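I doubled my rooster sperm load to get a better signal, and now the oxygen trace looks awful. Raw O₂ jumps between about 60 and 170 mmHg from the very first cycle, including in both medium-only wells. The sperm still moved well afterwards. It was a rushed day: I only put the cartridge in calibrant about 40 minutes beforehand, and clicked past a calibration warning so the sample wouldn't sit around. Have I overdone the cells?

The cartridge is the likely culprit. Too many sperm can't make medium-only wells jump, and 40 minutes is far too little hydration for stable sensors. I'd discard this run's rates and repeat it.

1. Hydrate a fresh cartridge overnight at 37°C without CO₂, with the sensors submerged and free of bubbles.
2. Get a clean calibration before preparing the sperm, so they aren't waiting.
3. Run your original and doubled loads side by side, keeping both blanks.
4. Check raw O₂. Blanks should stay near 150 mmHg, while sperm wells fall smoothly and recover on mixing. Reduce the load if recovery is incomplete or OCR doesn't roughly double.

If the blanks still jump, try a medium-only run with another cartridge lot. If that fails too, send Agilent the run files.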